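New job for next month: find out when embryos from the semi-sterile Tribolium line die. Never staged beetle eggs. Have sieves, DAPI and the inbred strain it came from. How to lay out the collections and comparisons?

I'll find the fraction that fails to hatch first, then use a DAPI time course to see where it stops, always running the inbred strain alongside.

1. I'll keep a few hundred age-matched adults per strain on presifted white flour at 30°C, separating adults with a roughly 800 µm sieve and eggs with 300 µm. The first collection gets discarded.
2. For hatch rates, I'll single about 100 eggs per strain into wells to prevent cannibalism, in three replicates. Hatching takes about four days, so I'll score at seven.
3. I'll include both reciprocal crosses, sexing as pupae to get virgins, to separate maternal, paternal and zygotic effects. These need starting now.
4. For staging, I'll fix 0 to 6, 6 to 12, 12 to 24, 24 to 48 and 48 to 72 hour eggs, at least 50 each. These roughly cover cleavage, blastoderm, germband formation and extension, retraction, and dorsal closure.
5. I'll dechorionate in dilute bleach, fix in formaldehyde and heptane, and methanol shock, practising on controls first. Eggs that fail to devitellinize must be scored too, or I could lose the dead ones.

Where the abnormal fraction approaches the hatch deficit, I'll repeat with two-hour collections. Eggs without dividing nuclei may be unfertilized, so I'd check mating. If DAPI looks normal throughout, cuticle preparations of unhatched eggs come next.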